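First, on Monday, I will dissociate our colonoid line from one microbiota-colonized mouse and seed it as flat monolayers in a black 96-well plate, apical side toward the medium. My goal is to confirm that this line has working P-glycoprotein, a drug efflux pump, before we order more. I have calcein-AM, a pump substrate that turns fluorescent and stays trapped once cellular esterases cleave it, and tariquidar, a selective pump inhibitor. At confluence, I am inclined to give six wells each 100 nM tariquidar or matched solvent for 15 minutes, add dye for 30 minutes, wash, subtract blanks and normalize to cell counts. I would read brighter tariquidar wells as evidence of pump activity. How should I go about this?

Your plate reader will report the calcein left in each well after washing. That depends on how many cells are present, how quickly they cleave the dye, how much product they retain, and how much calcein-AM is pumped out before cleavage. For brighter wells to mean P-glycoprotein activity, tariquidar has to be changing mainly that last step.

Could it be acting through another transporter? Tariquidar can inhibit BCRP, particularly at higher concentrations, but calcein-AM is a poor BCRP substrate. MRP pumps can export the dye, but 100 nM tariquidar largely spares them, so they would operate in both groups. They might shrink your signal, but should not create a false difference. Meanwhile, that dose is well above tariquidar's low nanomolar binding constant for P-glycoprotein, and inhibition is long-lasting, so your timing is reasonable.

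Next comes whether the wells could differ in cell number or esterase activity. Both groups come from the same line and seeding, and 45 minutes is too short for meaningful growth. Your counts account for uneven coverage, the matched solvent covers vehicle effects, and blanks remove background. There is no good reason to expect this dose to stimulate esterases.

Access would matter in intact colonoids, because the pump faces the enclosed lumen. Your flat monolayers put that surface against the medium, so both compounds reach it and expelled dye is washed away. Finally, one donor mouse would limit a claim about mice generally or the effects of colonization, but you are asking only about this line. Six wells per group is a sensible number for detecting a clear difference within it.

Go ahead on Monday as you have planned. At confluence, pretreat for 15 minutes, add the dye to the same medium for 30 minutes, then wash, read, subtract blanks and normalize. I am fairly confident that consistently brighter tariquidar wells would mean this line has working P-glycoprotein, which is what you need to know before ordering more.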